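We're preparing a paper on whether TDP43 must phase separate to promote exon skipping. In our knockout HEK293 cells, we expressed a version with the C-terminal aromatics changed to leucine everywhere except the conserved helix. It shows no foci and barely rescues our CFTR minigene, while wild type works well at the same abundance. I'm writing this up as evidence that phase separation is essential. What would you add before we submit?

Hold that claim. Your mutant also lost the two tryptophans flanking the helix, which support skipping although droplets form without them. Keeping the helix doesn't protect that function.

Make a variant with only the phenylalanines in the C-terminal disordered segments changed to serine, retaining the tryptophans, tyrosine and helix. Separately, mutate just those tryptophans. Compare condensation and skipping at matched abundance, including endogenous exons. Expect the first to stay diffuse and largely rescue, and the second to condense but splice poorly. That would argue against needing visible condensates for skipping in your cells.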